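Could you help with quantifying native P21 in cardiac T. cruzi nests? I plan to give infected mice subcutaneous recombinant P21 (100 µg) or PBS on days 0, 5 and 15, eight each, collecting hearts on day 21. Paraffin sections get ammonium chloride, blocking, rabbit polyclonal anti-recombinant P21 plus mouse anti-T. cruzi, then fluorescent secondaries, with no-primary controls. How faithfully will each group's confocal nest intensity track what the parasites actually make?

Nest intensity should track native P21 well in both groups, as a relative measure of the protein present. Your antibody will also recognise the injected protein, but to inflate the treated group's signal, that protein would have to persist in the heart and concentrate within nests. A small soluble protein is typically cleared over hours to a day or so, your last dose is six days before collection, and little of a subcutaneous dose reaches the heart. Any residue should be negligible beside P21 made by densely packed intracellular amastigotes. Outline nests using the anti-T. cruzi channel, keep acquisition settings identical, and compare background-subtracted mean intensity with each mouse as one replicate.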